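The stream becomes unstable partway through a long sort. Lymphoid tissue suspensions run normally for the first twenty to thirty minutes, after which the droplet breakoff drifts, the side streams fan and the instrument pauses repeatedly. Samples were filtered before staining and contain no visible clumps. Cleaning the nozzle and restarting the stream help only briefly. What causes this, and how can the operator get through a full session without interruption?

The likeliest cause is repeated partial clogging by aggregates that form while the sample waits. Dying cells release DNA, which binds settling cells into clumps too small to see. Filtering before staining misses these, and a cleaned nozzle soon fouls again from the same tube.

To confirm, clean the nozzle, flush the sample line and run beads or buffer for thirty to forty minutes. A stable stream implicates the sample, while continued drift points to the instrument.

For the next session:

1. Filter immediately before loading, through 35 to 40 µm mesh. Load only fifteen to twenty minutes' worth at a time, keeping the rest on ice.
2. Use calcium- and magnesium-free PBS or HBSS with 0.5 to 1% BSA, 25 mM HEPES and 1 to 2 mM EDTA. If there is much cell death, replace the EDTA with DNase I at 25 to 50 µg/mL and about 5 mM magnesium chloride, since EDTA inhibits the enzyme.
3. Dilute to about 10 to 20 million cells per mL for a 70 µm nozzle, keep the flow rate modest, and use gentle agitation at 4°C.
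4. Remove dead cells if viability is below roughly 80%. For rare targets, magnetic pre-enrichment also shortens the sort considerably.
5. Start with a sonicated nozzle, if the manufacturer permits, and backflush between aliquots.

If the stream also drifts without cells, look first for air. Purge the sheath filter, inspect the nozzle seal and check the tank for pressure leaks. Then consider temperature. Fill the tank the evening before so that it equilibrates, and run the stream for at least thirty minutes before setup. Fanning with a steady breakoff suggests wet or salty deflection plates, which should be cleaned and dried with the voltage off.

If clogs persist, switch to a 100 µm nozzle at about 20 psi and accept a lower event rate. After any blockage, swap the collection tubes to protect what is already sorted and recheck the drop delay.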